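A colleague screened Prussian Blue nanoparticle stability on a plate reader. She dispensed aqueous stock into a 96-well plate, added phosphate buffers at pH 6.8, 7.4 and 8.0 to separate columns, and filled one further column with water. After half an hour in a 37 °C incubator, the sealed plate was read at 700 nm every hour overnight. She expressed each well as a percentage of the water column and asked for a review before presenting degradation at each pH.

The column that defines 100% is at a different pH from the wells being compared with it. Prussian Blue responds to pH within seconds: at 7.4, its band lies at a shorter wavelength than in water and is around 20% weaker. The response reverses with acid and probably reflects deprotonation of water bound to surface iron. Her percentages thus combine an optical change with real decomposition, which develops over hours. Since the optical change differs at each pH, the comparison among buffers is distorted too.

Each well needs its own reference, measured in its buffer directly after mixing. The half-hour reading is a poor substitute because it would hide any loss during the wait. I recommend repeating the plate as follows.

1. Preheat the reader, plate and buffers to 37 °C, and include particle-free wells of each buffer at the same volume.
2. Add the stock last, mix, and read within a minute. Work one column at a time if necessary, noting each start time.
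3. Take several more readings over the next few minutes. Where the signal drops rapidly, extrapolate to the start time to obtain the reference.
4. Seal the plate and continue overnight, making sure the blanks are sealed in the same way. The 700 nm setting is acceptable provided that it is used throughout.
5. For each well, compute 100 × (reading at time t − blank at time t) / (initial reading − initial blank).
6. Confirm steady pH in spare wells, especially at 6.8, where small drifts noticeably alter absorbance.
7. Plot the water column separately as a stability control.

She can check the explanation by returning a newly mixed sample to the stock's pH and seeing whether its volume-corrected absorbance recovers. She should not simply add 20% back to the old data, since that approximate figure comes from one formulation at one pH.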